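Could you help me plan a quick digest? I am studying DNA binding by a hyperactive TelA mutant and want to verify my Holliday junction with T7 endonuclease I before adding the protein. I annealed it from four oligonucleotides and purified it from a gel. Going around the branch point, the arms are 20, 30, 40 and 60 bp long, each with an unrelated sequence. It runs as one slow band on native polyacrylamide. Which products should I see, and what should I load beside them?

You can use the standard two-strand prediction. The case that needs different treatment is a junction made by hyperactive TelA at an inverted repeat, sometimes even one with an asymmetric centre. There, T7 endonuclease I can release mostly single arms, as if it had cut all four strands. Your junction was annealed and has four unrelated arms, so it is an ordinary asymmetric junction. The protein you intend to add later has no bearing on this digest.

1. Calculate the products by adding neighbouring arms. Cutting one pair of opposing strands gives 20 + 30 = 50 bp and 40 + 60 = 100 bp. Cutting the other pair gives 30 + 40 = 70 bp and 60 + 20 = 80 bp. Each pair accounts for the full 150 bp.

2. Divide the junction between two tubes of nuclease buffer. Add T7 endonuclease I to one, taking 3 units for 10 minutes at 30 °C as a starting point. Incubate the other without enzyme.

3. Digest a fully paired linear duplex in parallel. It should remain intact, showing that these conditions do not cause general degradation.

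4. Stop the reactions with EDTA and SDS. Avoid heating, which could separate these short strands.

5. Run all three samples on native polyacrylamide beside a small duplex ladder, and stain for total DNA.

6. Look for loss of the slow band and appearance of products near 50, 70, 80 and 100 bp. The products contain nicks, so their mobility may differ slightly from the markers. One pair may be stronger because the two cleavage directions need not be used equally.

If much of the junction remains, extend the incubation. If it converts to the predicted two-arm products and both controls stay intact, go ahead with your binding experiments.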